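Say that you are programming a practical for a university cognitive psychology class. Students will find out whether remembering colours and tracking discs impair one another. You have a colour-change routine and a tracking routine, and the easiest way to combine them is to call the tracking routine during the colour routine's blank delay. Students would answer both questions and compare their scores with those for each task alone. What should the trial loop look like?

Mutual interference means that single-task accuracy exceeds dual-task accuracy for both tasks. Your proposed loop usually produces that gap for colours but often produces none for tracking, even when calibrated. Whether the ordering itself is responsible is unknown.

Students therefore need an arrangement known to reveal both gaps. Begin both tasks in one display, run the motion, draw both probes on the same frame, and only afterwards select one question randomly. Reuse those displays for the baselines. Have students calculate logit(single) minus logit(dual) for each task, using logit(p) = ln[p/(1−p)], and interpret two reliably positive values as general interference.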